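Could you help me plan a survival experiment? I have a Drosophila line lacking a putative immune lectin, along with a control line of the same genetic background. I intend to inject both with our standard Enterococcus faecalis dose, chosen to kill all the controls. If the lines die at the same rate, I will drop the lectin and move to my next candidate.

Each survival curve reflects both the fly's genotype and the dose it receives. With injected Providencia alcalifaciens, a bacterial mutant can look normal at a fully lethal dose yet kill later and less often at a third of it. Whether host mutations behave similarly needs checking.

Reduce your inoculum until a few control flies survive. Inject over 50 flies per line at both doses, using the same plated suspensions for both lines, and include buffer controls. Compare the lines by log-rank test at each dose, and repeat any difference. Keep the lectin on your list until that lower comparison is finished.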